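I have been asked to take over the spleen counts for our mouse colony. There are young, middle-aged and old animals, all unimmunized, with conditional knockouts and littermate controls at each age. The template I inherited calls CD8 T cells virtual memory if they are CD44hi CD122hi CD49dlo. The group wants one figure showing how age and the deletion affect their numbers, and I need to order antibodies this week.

A quick count would credit Ly49+ CD8 Tregs to virtual memory, exaggerating the midlife gain and possibly hiding a knockout effect. My controls cannot cancel that, because these Tregs, unlike virtual memory cells, peak in middle age and seem not to need T-bet.

I will order anti-Ly49 clone 14B11, split the gate, and count both fractions. Each mouse's virtual memory count is its gate count × (1 − its Ly49+ fraction). Findings differ between labs, so I should check that fraction across our groups and confirm its Helios enrichment.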